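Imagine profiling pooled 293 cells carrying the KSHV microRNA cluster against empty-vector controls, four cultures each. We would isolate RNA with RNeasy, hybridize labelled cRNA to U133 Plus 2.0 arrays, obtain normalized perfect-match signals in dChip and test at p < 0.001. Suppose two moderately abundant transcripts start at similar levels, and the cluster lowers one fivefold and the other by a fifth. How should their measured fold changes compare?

Let's put the true ratios on the board, 0.20 and 0.80, and imagine that we got the comparison wrong despite good RNA and clean array controls. Where could that have happened?

Working backwards, we first reach normalization. It would conceal a shift shared by most transcripts, but a microRNA cluster should leave most of them nearly unchanged. Any scaling error would also affect our two similarly, so it could blur the small change but hardly reverse their order.

One step earlier is hybridization, where routine controls say little about individual probe sets. Perfect-match intensity includes nonspecific binding, which stays when the transcript falls. Suppose, as a rough illustration, that each starts with 100 units of specific signal and 20 of residual background. The first falls from 120 to 40, an apparent threefold drop. The second falls from 120 to 100, or 1.2-fold. For the two to look alike, background would have to supply most of the first transcript's signal. That can happen with a poor probe set or a scarce message, but is unlikely at moderate abundance, where saturation is also unlikely.

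Further back, RNeasy loses much of the small RNA, but we are measuring messenger RNAs, which it retains. The microRNAs have already done their work, so that loss doesn't alter our ratios.

We should therefore see the right order, with the fivefold reduction clearly larger and both probably compressed. Roughly, we might measure a 2.5- to 4-fold drop for the first and a 1.1- to 1.25-fold drop for the second. With four consistent cultures per group, the first should pass p < 0.001, while the second may well miss it, which would not show that it is unchanged. If we need the exact magnitudes, we can follow up with RT-qPCR.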